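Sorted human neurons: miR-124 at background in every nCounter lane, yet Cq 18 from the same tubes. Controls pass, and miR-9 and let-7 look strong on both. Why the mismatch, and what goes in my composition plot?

Most likely it's an nCounter false negative. The human v1 kit can miss miR-124 even when it dominates neurons. Check your version, since others may differ. The cause is uncertain:

- Tagging ligation needs a matching 3′ end, and miR-124 has end variants that many qPCR assays tolerate. The ligation controls don't test for that. Ask the vendor which form your panel targets, compare it with neuron sequencing data, and run synthetic versions of the annotated and dominant forms separately.
- The probe itself may perform poorly. If the exact synthetic target also fails, more input is unlikely to help.
- Less likely, the qPCR is detecting precursor or an artifact. Check no-RT and no-template controls, plus a non-neural RNA.

If those qPCR controls are clean, plot an estimate for miR-124, since omitting it inflates every other share. Use miR-9 and one let-7 member as anchors, provided their fold changes agree between platforms. For each sample and anchor, using positive-control-normalized counts:

Estimated miR-124 counts = anchor counts × 2^(anchor Cq − miR-124 Cq).

Average the two estimates, replace the failed reading, and recompute totals, shares and ranks. Label miR-124 as qPCR-derived. The shares are approximate because this assumes similar RT efficiencies, near-doubling per cycle and representative anchor probes. Report the spread between anchors and check that the ranking holds with each alone, especially as let-7 assays can cross-react.

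If you need true proportions, use small RNA sequencing with randomized adapters to reduce bias, or qPCR against synthetic standard curves for your main miRNAs.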